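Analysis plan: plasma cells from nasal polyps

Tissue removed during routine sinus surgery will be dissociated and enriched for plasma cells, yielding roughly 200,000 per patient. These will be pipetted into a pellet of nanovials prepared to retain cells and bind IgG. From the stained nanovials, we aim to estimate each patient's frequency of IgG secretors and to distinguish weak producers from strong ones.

We will treat the chilled cells with 25 µg/mL unconjugated anti-IgG before adding them to nanovials, and retain it throughout loading. Ice alone permits enough release to label bystanders irreversibly, inflating the secretor frequency. Cold strainer rinses will clear the reagent before warming, because it would otherwise divert each cell's own IgG. Collection at 37 °C will last only about 30 minutes, as saturation later blurs weak and strong producers. This dose is provisional for polyp tissue, so we will verify against an untreated aliquot that IgA cells dim and bright secretors persist.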